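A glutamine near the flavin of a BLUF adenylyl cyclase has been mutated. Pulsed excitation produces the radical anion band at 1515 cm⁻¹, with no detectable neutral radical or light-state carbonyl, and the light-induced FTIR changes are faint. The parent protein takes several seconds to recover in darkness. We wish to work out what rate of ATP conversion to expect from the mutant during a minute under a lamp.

These signals originate in molecules moving between resting and lit states. Resting molecules switch at rate ΦσI, the product of quantum yield, absorption cross-section and photon flux. Lit molecules return at rate 1/τ. The lit fraction therefore obeys

df/dt = ΦσI(1 − f) − f/τ,

which at steady state gives

f = ΦσI/(ΦσI + 1/τ).

A pulse measures Φ, yet occupancy reaches one half whenever ΦσIτ = 1, however small Φ is.

Now let a fraction d be permanently lit-like. The active fraction becomes d + (1 − d)f, while difference FTIR sees only (1 − d)f. Thus one measurement omits accumulation and the other omits d. Even together, they cannot exclude wild-type-like efficiency.

This model shows only what is possible, so measure what is missing. Seek a small visible red shift under sustained light as a clue to f. Compare absolute dark rates with wild type to probe d. Above all, measure rates under continuous light at varied ATP, cross-check with quenched reactions, and fit v = kcat[E][S]/(KM + [S]), reporting kcat, KM and kcat/KM.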